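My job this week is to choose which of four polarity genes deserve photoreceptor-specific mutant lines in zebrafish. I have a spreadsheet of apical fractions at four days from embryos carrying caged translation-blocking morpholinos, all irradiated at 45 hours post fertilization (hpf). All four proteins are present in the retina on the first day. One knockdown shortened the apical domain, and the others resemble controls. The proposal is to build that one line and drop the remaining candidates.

Before I drop anything, I need to know whether those three proteins were actually gone. Photoreceptors start differentiating around 52 hpf, so the morpholinos had just seven hours. Binding the transcripts and letting old protein decay can take nearly a day. This spreadsheet might simply favor the protein that turns over fastest, and I could discard the most important gene.

I will hold the decision and repeat the knockdowns with irradiation at 52 − 22 = 30 hpf. That feels early for layering, but lingering protein should largely cover it. Since the lag is not well pinned down and may differ among genes, I will add groups at 24, 36 and 42 hpf, plus injected siblings kept dark. For each gene I will use the latest time that gives a solid effect in a layered retina.

I will rank candidates on apical fraction together with photoreceptor counts, so that failed differentiation does not pass for a shape defect. A gene moves down only if its cells look normal and staining shows its protein depleted at 52 hpf. For now, I am marking those three as unresolved.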